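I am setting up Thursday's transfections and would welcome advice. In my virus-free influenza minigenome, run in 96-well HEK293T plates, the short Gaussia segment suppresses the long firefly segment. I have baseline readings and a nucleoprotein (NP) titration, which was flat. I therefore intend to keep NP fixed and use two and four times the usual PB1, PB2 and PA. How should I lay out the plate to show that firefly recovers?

Pair each polymerase dose with a version in which NP rises by the same factor. Your flat titration applies only to baseline polymerase. With NP fixed, firefly may fall further even though the normalised firefly/Gaussia ratio suggests relief.

Retain baseline and NP-only wells, balance DNA with empty vector, and run the reporters separately and together throughout. Call it rescue only when raw firefly in the combined wells exceeds its baseline. Expect that from the joint increase, but replicate before relying on it, since the supporting evidence is limited to one system.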